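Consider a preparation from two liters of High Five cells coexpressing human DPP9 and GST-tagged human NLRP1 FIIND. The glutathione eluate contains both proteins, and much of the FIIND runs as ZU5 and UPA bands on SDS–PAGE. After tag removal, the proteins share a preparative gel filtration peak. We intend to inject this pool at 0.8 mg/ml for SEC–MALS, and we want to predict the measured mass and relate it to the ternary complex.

Ternary assembly requires FIIND plus free UPA. Autocleaved FIIND stays tightly assembled, so little UPA escapes and binding remains binary, which suffices for pull-down and coelution.

At free FIIND concentration F, bound/empty = F/Kd, so occupancy = F/(Kd + F). Taking Kd as 3 µM and F after dilution as 0.5 µM gives roughly 15%. SEC–MALS therefore reports essentially DPP9 dimer, near 200 kDa.

To supply the missing component, coexpress SUMO–UPA, fused directly at residue 1213. The leading peak should approach 200 + 35 + 18 = 253 kDa. Laboratories report mixed outcomes, so measure with and without SUMO–UPA.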